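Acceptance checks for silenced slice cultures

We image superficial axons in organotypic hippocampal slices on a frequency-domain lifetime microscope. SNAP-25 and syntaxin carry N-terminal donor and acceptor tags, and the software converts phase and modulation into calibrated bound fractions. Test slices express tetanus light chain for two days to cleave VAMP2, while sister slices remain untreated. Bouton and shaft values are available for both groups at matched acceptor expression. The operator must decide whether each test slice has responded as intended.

1. Subtract adjacent shaft from bouton binding in untreated slices. This removes the evenly distributed post-fusion complexes and roughly predicts silenced bouton binding, often 10–15%.
2. Expect hotspots at that level or slightly higher. SNAP-25 and syntaxin remain associated without VAMP2, probably through the active zone, so demanding zero would reject successful slices.
3. Accept slices with near-background shafts and loss of VAMP2 staining, because these show that cleavage worked.
4. Take zero from donor-only slices, and establish your own expected range, since these percentages come from dissociated cultures.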